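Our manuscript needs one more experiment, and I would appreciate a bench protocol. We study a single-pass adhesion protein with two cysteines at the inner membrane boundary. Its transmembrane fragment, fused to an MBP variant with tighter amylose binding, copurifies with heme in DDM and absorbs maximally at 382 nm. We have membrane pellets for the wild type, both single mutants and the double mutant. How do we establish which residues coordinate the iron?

First find out whether the wild-type spectrum survives a change of detergent. Heme can stay bound after detergent has removed one of its ligands, so a mutant screen in DDM alone could undercount the cysteines involved.

1. Make fresh Triton X-100 and keep it cold and dark to limit peroxides, which alter heme spectra.
2. Suspend wild-type membranes in 50 mM Tris, pH 7.4, with 150 mM NaCl. Give half 1% Triton and half 2% DDM. Mix for one hour at 4°C, then spin at 40,000 × g for 30 minutes.
3. Load the supernatants onto amylose equilibrated with 0.1% Triton or 0.2% DDM, respectively. Wash in the same buffers, then add 10 mM maltose to elute.
4. Scan each sample against its elution buffer. Measure protein separately, as Triton interferes at 280 nm.
5. Compare the shapes. Maxima near 370 and 450 nm suggest two thiolates, and a mere shoulder at 450 nm may reflect partial disruption. One maximum at 370–385 nm fits a single thiolate or free hemin. Maxima near 360 and 421 nm suggest thiolate plus a nitrogen donor.
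6. If the preparations differ, choose the detergent that preserves the six-coordinate spectrum. This choice matters most, because a mutation cannot reveal a bond that is already broken. Purify all four constructs in parallel and compare their band shapes, since ligand mutants may retain heme.
7. Verify that heme and protein travel together on gel filtration. Add imidazole to a spare aliquot, where bands near 360 and 421 nm support a remaining cysteine ligand. Confirm thiolates by electron paramagnetic resonance.

Include both detergents and their concentrations in the manuscript. The evidence for detergent sensitivity is narrow, concentration may contribute, and some fragments are unaffected. These experiments will not establish native coordination or whether one subunit supplies both ligands.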